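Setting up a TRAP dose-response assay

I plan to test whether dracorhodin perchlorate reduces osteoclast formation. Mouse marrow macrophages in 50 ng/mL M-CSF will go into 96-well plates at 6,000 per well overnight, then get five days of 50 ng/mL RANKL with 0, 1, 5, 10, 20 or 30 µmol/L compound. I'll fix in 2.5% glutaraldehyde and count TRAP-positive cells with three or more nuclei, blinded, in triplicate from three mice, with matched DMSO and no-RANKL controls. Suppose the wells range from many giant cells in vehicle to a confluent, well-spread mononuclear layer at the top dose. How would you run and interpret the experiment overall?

A falling osteoclast count could mean blocked differentiation or poisoned precursors, so the first comparison is between cells seeded and cells remaining. A well has about 0.32 cm² of growth area. At roughly 500 to 1,000 µm² per spread macrophage, 6,000 cells cover only 10 to 20% of it, and confluence requires roughly 30,000 to 60,000. That means two or three doublings, reasonable over six days in M-CSF. For cell loss to explain the disappearance of giant cells, the layer would have to become too sparse for fusion. A confluent, well-spread layer at the top dose shows the opposite. Modest growth slowing remains possible, but fusion partners are plentiful.

Supply could also matter. Tens of thousands of macrophages in 100 to 200 µL can substantially deplete the initial 5 to 10 ng of M-CSF within a few days, while RANKL and compound may lose activity. Routine replacement every two days handles this, and abundant giant cells in vehicle would confirm that the shared conditions support differentiation.

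The experiment can therefore run as planned, with M-CSF maintained throughout and medium, RANKL and compound renewed on days two and four. A 30 mmol/L stock allows 0.1% DMSO in every well. Fix all wells together on day five, after about 10 to 15 minutes of glutaraldehyde wash thoroughly, and stain for TRAP. Count qualifying cells and record their area, since extensive fusion can lower the count by merging cells. Average the triplicates, normalize to each mouse's vehicle, and estimate an IC50 if the doses bracket it.

The described pattern supports dose-dependent inhibition of osteoclast formation, with gross precursor toxicity an implausible explanation. TRAP-positive mononuclear cells at the top dose would suggest impaired fusion, whereas TRAP-negative cells resembling the no-RANKL control would suggest an earlier block in differentiation.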